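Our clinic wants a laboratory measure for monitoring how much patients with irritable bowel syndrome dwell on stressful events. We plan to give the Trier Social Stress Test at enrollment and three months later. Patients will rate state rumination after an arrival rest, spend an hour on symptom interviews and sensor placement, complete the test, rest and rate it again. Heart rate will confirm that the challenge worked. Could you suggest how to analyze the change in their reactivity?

First establish whether the second challenge induces rumination at all. In healthy high ruminators returning after about six weeks, reliable increases over an early baseline can go from about two in five to nearly none. Heart rate, perceived stress and negative affect can still rise, so your check could pass while mere repetition looks like clinical improvement. The evidence is thin and may not extend to patients or a three-month gap.

1. Pilot both exposures at your intended interval in patients whose care is stable. When sizing the project, simulate zero and negative mean responses on return.

2. Add a rumination rating immediately before the stressor. Roughly a third of high ruminators may end a repeat visit reliably below their arrival score, but scores could fall during your hour of preparation and mask a subsequent rise.

3. Retain the arrival rating and match the two rest periods. You need both baselines because the added one, unlike the final rating, does not follow rest.

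4. Against each baseline, compute the reliable change index, (post − pre) / (SD × √(2 × (1 − r))). Use the baseline standard deviation as SD and the questionnaire's reliability as r, with one denominator for both visits.

5. Count rises above 1.96, falls below −1.96 and unchanged cases by visit, separately for high and low trait ruminators. Noise alone yields about 2.5% in either direction.

6. Plot raw scores and compare arrival ratings across visits. A higher start at follow-up would suggest that patients are anticipating the task.

If follow-up increases are near chance and the mean fails to rise against both baselines, the repeated test is unsuitable for monitoring induced rumination. Any later treatment evaluation should then use parallel groups challenged once. If a clear response persists, proceed with all three ratings and report both comparisons.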